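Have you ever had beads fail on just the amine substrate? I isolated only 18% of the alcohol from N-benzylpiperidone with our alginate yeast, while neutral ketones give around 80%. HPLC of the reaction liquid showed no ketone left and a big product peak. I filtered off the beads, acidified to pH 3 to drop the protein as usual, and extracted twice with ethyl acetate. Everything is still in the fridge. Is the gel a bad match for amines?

The gel is probably fine, and your missing alcohol is almost certainly in the aqueous layer in the fridge. Your HPLC shows that the reduction worked, but at pH 3 the piperidine is protonated and stays in water, whereas your neutral products extract normally.

To recover it:

1. Run the aqueous layer on the HPLC. A large product peak confirms the explanation.
2. Spin or filter out any precipitated protein while still acidic, since it can redissolve in base.
3. Bring the liquid to pH 10 to 11 with 2 M sodium hydroxide and saturate it with salt.
4. Promptly extract three times with ethyl acetate or dichloromethane. Recheck the pH between extractions, because ethyl acetate hydrolysis consumes base. Centrifuge any emulsion.
5. Dry over sodium sulfate and evaporate, keeping the aqueous layer until HPLC shows it is empty.

If the yield is still short, some product is probably in the beads, as alginate can hold protonated amines. Soak them twice for 30 minutes in 0.1 M calcium chloride, then basify and extract the washings. Rinse the protein precipitate too.

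Next time, wash the beads and keep your acid step, but basify before extracting. If you need a silica column, add about 1% triethylamine to the eluent to limit streaking.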